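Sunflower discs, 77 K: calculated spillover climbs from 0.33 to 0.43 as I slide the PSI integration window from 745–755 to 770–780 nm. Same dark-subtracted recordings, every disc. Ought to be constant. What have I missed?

Most likely you've missed PSII's own emission in your PSI window. Its tail declines slowly through the far red, and beyond about 750 nm the PSI band falls faster, so PSII's share grows. That light has PSII's large variable fluorescence, gets counted as spillover, and survives dark subtraction.

If you calculate spillover as far-red Fv/Fm divided by red Fv/Fm, the apparent value is S + c(1 − S), where S is the true value and c is PSII's share of the window at Fm. Your shift needs c to be only about 0.15 at 775 nm if it were zero at 750. It won't be zero, so 0.33 is probably high too.

Using your existing recordings, plot R = Fv/Fm in 5 nm steps from 730 to 780 nm. Contamination predicts a trough near 750 nm, beyond the PSI peak. Fix your window at the minimum and treat its uncorrected spillover as an upper estimate.

To correct it, fit R(λ) = c(λ)·R690 + [1 − c(λ)]·RI, with c(λ) = (a + bλ)/Fm(λ). Find a, b and RI (pure PSI's Fv/Fm) by least squares, checking that the fit reproduces the trough and RI lies below every measured R. A PSII particle spectrum with a vibrational shoulder can misrepresent this smooth tail. Then S = (R/R690 − c)/(1 − c). Since c depends on the assumed shape, repeat with a gently curved tail, and report S for c from 0 to 0.20 alongside your estimate.

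If a trend remains, check for stray red light inside the spectrograph by running a fresh disc through a 720 nm long-pass filter and comparing far-red Fv/Fm.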